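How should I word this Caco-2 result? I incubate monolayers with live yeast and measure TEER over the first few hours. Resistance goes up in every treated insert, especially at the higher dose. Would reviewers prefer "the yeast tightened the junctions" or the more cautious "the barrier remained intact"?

Curves like yours arise with harmless and damaging yeasts alike, perhaps because accumulating cells obstruct current, although that is unproven. For around six hours, the rise can conceal loosening junctions, so neither sentence is justified. Report junction status as undetermined.

To resolve it, include apical Lucifer Yellow at 1 mg/mL with the inoculum. Measure fluorescence underneath from time zero, every hour, through at least hour seven. Express its increase as a percentage of the increase in untreated wells. Consistently exceeding 100% indicates leakage, whatever the meter says. TEER remains suitable for treatments without yeast cells.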